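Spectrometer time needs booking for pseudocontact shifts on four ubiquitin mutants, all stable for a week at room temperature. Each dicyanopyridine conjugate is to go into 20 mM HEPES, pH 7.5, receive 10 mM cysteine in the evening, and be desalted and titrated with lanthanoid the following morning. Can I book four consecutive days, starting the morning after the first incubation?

Samples spoiling in the queue would normally worry me, but a week's stability is ample.

The timetable really rests on "overnight" meaning "finished", an expectation inherited from related ligations. When a reagent's charge differs from that of its relatives, their timings are unreliable, especially with few ions around. Poor screening may be why.

With free cysteine in unsalted HEPES, I'd probably reach the magnet with both nitriles unreacted. Since every mutant gets the same treatment, I could lose all four days.

This condensation is sluggish unless both NaCl and aminothiol are high, and fixing only the salt tends to leave it halfway. I'll schedule a preparation day first. Each conjugate, at 50 µM, gets 30 minutes at 25 °C in 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, pH 7.5. Intact masses come next, looking for 335 Da over untagged protein, and then the exchange into HEPES. The NMR booking can start the day after.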